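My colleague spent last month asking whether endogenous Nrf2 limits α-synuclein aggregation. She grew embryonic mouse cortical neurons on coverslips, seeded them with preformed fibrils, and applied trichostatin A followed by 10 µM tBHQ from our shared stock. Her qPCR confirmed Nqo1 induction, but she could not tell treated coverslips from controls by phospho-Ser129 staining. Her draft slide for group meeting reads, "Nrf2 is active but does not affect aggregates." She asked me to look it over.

The slide claims more than the experiment supports. Nqo1 suggests that the pathway responded, but tBHQ at this concentration also begins to injure neurons independently of Nrf2. Since oxidative stress encourages aggregation, harm and benefit could have cancelled, although nobody should present that as proven.

She should measure Jun in her leftover cDNA and then choose her activator afresh. That means an 8-hour titration of 5, 50 and 250 nM CDDO-TFEA beside 1, 10 and 50 µM tBHQ. Srxn1 in astrocytes will report activation, while Jun and 24–48-hour survival in astrocyte-free neurons will report harm. Among doses giving the same strong Srxn1 response, she wants one that leaves neurons unstressed and alive. The likely choice is 250 nM CDDO-TFEA.

She can then treat new coverslips with 1 µM trichostatin A for 8 hours and that activator for 24 hours. Aggregate staining should roughly halve, with no reduction from either drug alone or in Nrf2-knockout neurons. For now, her slide should say only that the tBHQ combination had no detectable effect on aggregates.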